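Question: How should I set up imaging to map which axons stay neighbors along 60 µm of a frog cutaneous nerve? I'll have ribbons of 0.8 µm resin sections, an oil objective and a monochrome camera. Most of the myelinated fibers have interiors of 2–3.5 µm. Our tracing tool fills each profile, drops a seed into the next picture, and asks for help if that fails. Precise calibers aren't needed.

Best answer: The main decision is the distance between pictures, because your tool finds each profile from the one before. In any sequential tracking, the sampling needed to keep hold of an object can be much finer than the sampling needed to describe its route. Small objects are the easiest to lose between looks.

A picture every few micrometers might describe your map adequately. But your fibers are slender enough that a slight kink or registration error probably puts the seed outside them. Choose the interval to suit the map, and you will pay for the saved photographs in interventions.

Photograph and trace all 75 sections. With fibers under about 4 µm, wider intervals push the failure rate up by more than they cut the picture count. Allow roughly 35% more total corrections at 1.6 µm and 45% more at 2.4 µm, treating these as guides from limited evidence. Use about 0.2 µm per pixel, so that your thinnest fibers span ten pixels. If microscope time forces you to consider skipping, first trace one representative set of axons over a short length at all three spacings, and compare the total requests for help.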